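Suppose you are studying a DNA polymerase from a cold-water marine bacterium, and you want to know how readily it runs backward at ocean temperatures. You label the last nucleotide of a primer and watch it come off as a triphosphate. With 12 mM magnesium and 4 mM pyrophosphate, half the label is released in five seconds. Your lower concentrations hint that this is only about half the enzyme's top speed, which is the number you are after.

Add the magnesium last, so that it first meets pyrophosphate when the reaction begins. At equilibrium, only about 5 mM pyrophosphate stays dissolved with it, and stopping there would leave you halfway up your curve. Precipitation, however, needs roughly thirty seconds. Your enzyme is quicker than that.

So check that pyrophosphate does not bind without metal, and let it wait with the enzyme and DNA. Start with magnesium plus 20 µM of the matching unlabeled nucleotide, which keeps released label from going back in. Work up to about 10 mM, collect twenty seconds of data, and fit the exponential rates to k = kmax[PPi]/(Kd,app + [PPi]). Those constants are apparent ones.

You may want to scale for all the magnesium that pyrophosphate captures. But slowing a fast chemical step hardly matters when a much slower step follows it, so the hyperbola can hold without any correction.

We cannot assume that every polymerase behaves this way. Time the cloudiness in your own buffer, and add more magnesium if early rates turn downward. With an enzyme slower than the precipitation, this approach will fail.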